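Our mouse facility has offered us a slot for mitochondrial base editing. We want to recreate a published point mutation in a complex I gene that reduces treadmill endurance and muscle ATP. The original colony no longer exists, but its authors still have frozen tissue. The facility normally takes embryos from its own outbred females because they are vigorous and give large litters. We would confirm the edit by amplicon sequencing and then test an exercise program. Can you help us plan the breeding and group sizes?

The usual route is to edit healthy embryos, verify the target and size the groups from the published effect. Its flaw is that the effect may depend on a harmless variant elsewhere in the original mtDNA. The fly mutation CoI T300I, for example, kills at high temperature with CoIII leucine 109 but is rescued by the proline most stocks carry.

Request the frozen tissue and sequence its whole mtDNA coding region alongside that of the actual candidate egg donors. Choose the original maternal lineage if it survives elsewhere, or the closest match with any known required variant. Backcrossing to males of the original strain cannot repair a wrong choice, since mtDNA comes from mothers.

Breed through edited females to one nuclear background, keeping unedited mice of the same maternal lineage as controls. Confirm the haplotype, check for unintended edits and match the published mutation load.

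Then pilot endurance and ATP, and calculate group sizes from your pilot. Nobody knows how common these modifiers are. If your mice perform normally, revisit any remaining mtDNA differences, while remembering that nuclear genes could also matter.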